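A psychologist would naturally assume that children's recall of answers to sums reflects how long they waited. Yet short sums also yield more memorable answers, possibly because fewer subtotals compete. In fixed mixtures, those answers tend to wait longest, disguising forgetting.

A yeast geneticist may likewise read the volume gained before commitment to division as a measure of waiting. Gain also depends on growth rate, so slow growers seem to commit early. Each comparison lets a second quantity into the score.

Exercise.

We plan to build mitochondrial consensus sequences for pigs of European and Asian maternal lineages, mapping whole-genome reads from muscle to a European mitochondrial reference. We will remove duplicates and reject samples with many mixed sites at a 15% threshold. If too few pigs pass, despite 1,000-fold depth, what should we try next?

Solution. The samples lie at unequal distances from one standard, and a quality score sensitive to that distance would condemn good material. Divergence corresponds to sum length or growth rate. It inflates mixed calls in donkeys despite high depth and strict filters, so suspect that Asian-lineage pigs would be rejected unfairly.

Try remapping, because another lineage's reference can create apparent heteroplasmy. Restore the rejects, assign lineages from a coding-region tree, and map every pig identically to a complete reference from each lineage. If bias is responsible, each should look cleaner on its own. Using those matched alignments, reject only counts above the upper quartile plus 1.5 interquartile ranges.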